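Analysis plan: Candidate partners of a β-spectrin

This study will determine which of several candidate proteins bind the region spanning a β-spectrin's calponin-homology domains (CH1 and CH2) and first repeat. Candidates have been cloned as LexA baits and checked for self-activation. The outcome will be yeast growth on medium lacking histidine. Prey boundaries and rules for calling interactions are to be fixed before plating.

No candidate will be called negative until tested against a prey lacking both CH1 and the first CH2 helix. This helix can suppress binding, so relying on complete domains would bias the study toward false negatives.

Prey A will extend from immediately after the helix, located by alignment, through repeat 1. Prey B will add back only the helix. Prey C will span the whole region to cover CH1 binding.

For each pair, we will record the highest 3-aminotriazole concentration permitting growth above empty-vector controls, using 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM. These values will serve as ranks and will not be converted to affinities.

The primary comparison is A against B. Higher tolerance with A will suggest inhibition by the helix, whereas the reverse will suggest a need for intact CH2. Either reading requires confirmed expression. Positives unique to A must also pass specificity tests using bait point mutants and equivalently truncated paralogues.

Masking will be reported as an inference, and cellular importance will be assessed separately.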